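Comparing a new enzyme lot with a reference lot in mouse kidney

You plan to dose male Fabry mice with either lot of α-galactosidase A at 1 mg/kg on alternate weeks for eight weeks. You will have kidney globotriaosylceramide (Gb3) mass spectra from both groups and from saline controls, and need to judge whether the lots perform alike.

Split Gb3 into species with zero, one and two extra hydroxyls (15.9949 Da each) before comparing lots. Treatment lowers the first class and leaves the others essentially untouched, so about half the total persists and matching totals do not demonstrate matching lots. Sum each class per mouse, normalized to internal standard and protein, and report it as a percentage of saline controls. Sharper discrimination is not assured, but where the hydroxylated classes are large and unchanged, first try judging the lots on the non-hydroxylated sum, together with the total.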